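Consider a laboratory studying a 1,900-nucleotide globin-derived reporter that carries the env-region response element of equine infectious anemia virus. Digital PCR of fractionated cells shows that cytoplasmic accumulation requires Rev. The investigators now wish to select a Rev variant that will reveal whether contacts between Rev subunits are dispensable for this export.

The preferred variant is L95D bearing a C-terminal SV40 nuclear localization signal. Without the addition, L95D is both mislocalized and unable to multimerize properly, and its inactivity exaggerates the requirement for subunit contacts. The fusion partly corrects localization while leaving association defective. Compare it with wild type on the reporter and on a short Rev-dependent control, accepting only a clearly greater reporter deficit as evidence of dependence. E109K offers normal localization, but its milder defect can overlook a requirement. Conclusions are specific to the transcript examined, as longer RNAs are generally more dependent.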